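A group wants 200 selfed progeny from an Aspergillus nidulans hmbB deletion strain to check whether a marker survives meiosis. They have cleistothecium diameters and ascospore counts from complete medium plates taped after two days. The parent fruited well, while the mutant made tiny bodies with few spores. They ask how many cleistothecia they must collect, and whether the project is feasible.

An ascospore count reflects both genotype and plate aeration, and hmbB mutants apparently need intermediate oxygen restriction. Taped and ordinary unsealed plates both give nearly barren bodies. The parent fruits either way, so it gives no warning.

Progeny equal bodies collected (N) times spores per body (S) times the viable fraction (v). Hence N = 200 / (S × v), and taped plates can understate S several hundredfold.

To obtain a useful S, pour 40–45 mL of complete medium per 9 cm dish and incubate unsealed at 37 °C in darkness. Leave free colony edges, because the few normal-sized bodies form there. Crush at least ten individually and count their spores. Plate 100,000 or more to obtain v as colonies divided by spores plated.

Since S rises over four to six weeks while v falls towards zero, harvest separate plates at two, four and six weeks and compare the products. Four weeks should give a handful of live spores per body, implying a few dozen bodies. The evidence is thin, so substitute your own counts before deciding.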